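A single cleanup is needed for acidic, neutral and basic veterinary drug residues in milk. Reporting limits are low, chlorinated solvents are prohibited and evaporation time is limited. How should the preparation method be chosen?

Choose a cleanup that retains the matrix and lets the drugs through, because no single bind-and-elute sorbent reliably covers acids, neutrals and bases. Assuming LC-MS/MS, I'd use acetonitrile precipitation followed by pass-through lipid removal.

Add internal standards to 2 g of milk, leave for 15 minutes, then shake with 8 mL of acetonitrile containing 0.2% formic acid. Centrifuge at about 4,000 g for 10 minutes and pass the supernatant through Oasis PRiME HLB or Captiva EMR-Lipid. Dilute an aliquot about threefold with water to protect early peak shapes, and inject.

That is roughly a fifteenfold dilution, so first check that your instrument can quantify each drug at one fifteenth of its reporting limit. If it cannot, concentrate just 2 mL of cleaned extract to about 0.5 mL under nitrogen at 40 °C. Stopping short of dryness saves time and reduces losses.

The alternatives suit particular analyte lists:

- QuEChERS with C18 cleanup is cheaper and gives an extract that evaporates faster, but tetracyclines and polar beta-lactams partition poorly. Avoid PSA, which removes acidic drugs.
- Conventional polymeric SPE after aqueous buffer extraction is better when you need substantial enrichment, although it is slower and can miss very lipophilic drugs. If you elute with ethyl acetate to speed evaporation, compare two sorbents, since HLB may lose some acids and phenols while Bond Elut Plexa may lose polar neutrals.
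- Online SPE gives enrichment without evaporation and is worthwhile for a large, continuing workload.

Decide by testing the best two options on a dozen difficult compounds, including the most polar, the most lipophilic and those with the lowest limits. Spike before and after extraction at the reporting limit in six different milks, including a high-fat one, and compare with solvent standards to separate losses from suppression. Aim for 70 to 120% recovery and RSDs below 20%, using matrix-matched calibration.

If tetracyclines are included, add a little EDTA before the acetonitrile to limit calcium binding. For penicillins, keep the acid mild, avoid methanol and inject promptly. Aminoglycosides will almost certainly need a separate method, so don't compromise the rest to accommodate them.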